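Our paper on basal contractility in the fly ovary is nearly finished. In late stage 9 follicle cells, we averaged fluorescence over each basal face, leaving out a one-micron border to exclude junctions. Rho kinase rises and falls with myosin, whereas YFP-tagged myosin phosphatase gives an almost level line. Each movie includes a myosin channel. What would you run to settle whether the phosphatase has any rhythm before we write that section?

A level line can arise when protein moves around inside the area being averaged. Rho kinase is recruited into the basal plane, which raises your mean. Phosphatase instead concentrates at the myosin patch at the expense of its surroundings. Your trimmed outline contains both areas, so their changes mostly cancel.

I would reanalyze the movies as follows.

1. Register cells by centroid and make a time-averaged myosin image.
2. Without viewing YFP, put a small box inside the half-maximum boundary of the strongest medial patch. Lock it relative to the cell.
3. Read both channels from the box and the complete basal face, correct bleaching, and scale each trace to its mean.
4. Compare the two scales. Autocorrelate for the period and cross-correlate with myosin for the delay. Expect a local cycle of six to seven minutes, roughly a minute behind myosin, with little cell-wide change.

Box size has no established optimum, so vary it in a few cells and adopt the smallest that gives a consistent delay. If the protein redistributes, larger boxes should weaken the pulse, and the surroundings should darken as the patch brightens. Use an inert fluorophore to check for contraction and focus artifacts.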